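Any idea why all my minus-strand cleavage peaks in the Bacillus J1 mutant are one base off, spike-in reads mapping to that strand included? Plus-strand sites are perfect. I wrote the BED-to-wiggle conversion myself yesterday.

It's almost certainly an off-by-one error in your conversion. The spike-in shifts too, which rules out the J1 mutation, and a library artifact wouldn't care which reference strand a read maps to.

BED is zero-based with an exclusive end, whereas wiggle is one-based. The 5′ nucleotide of a read therefore belongs at start + 1 on the plus strand, but at end, unchanged, on the minus strand. A BED interval from 100 to 130 covers bases 101 to 130, so it should score at 101 if plus and 130 if minus.

Run those two lines through your script and see where the minus read lands:

- If it's at 131, you're adding one on both strands, which is my bet. Remove the addition for minus reads.
- If it's at 129, you're taking end minus one, the correct zero-based position, and never converting it to one-based. Use end directly.
- If it's at 130, the arithmetic is fine. Check whether the BED was already shifted when reads were reduced to single bases, or whether a later step labels the base on the left of each cut, which is a different side of the cut on each strand.

For an independent check, run bedtools genomecov -ibam reads.bam -5 -d -strand - on a sorted BAM, which gives one-based 5′ end counts. With paired-end data, keep only the mate carrying the RNA's 5′ end. If you'd rather retire the script, swap -d for -bg, run it once per strand, and load the bedGraphs directly. Those are zero-based like BED, so don't add anything.

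After the fix, view the minus-strand spike-in beside its alignments in IGV. The peak should sit on the rightmost aligned base. You don't need to remap, but do regenerate peak calls and motif windows, since mixing shifted and correct sites will smear a logo. If you also make 3′ end tracks, the rule reverses: use end for plus and start + 1 for minus.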